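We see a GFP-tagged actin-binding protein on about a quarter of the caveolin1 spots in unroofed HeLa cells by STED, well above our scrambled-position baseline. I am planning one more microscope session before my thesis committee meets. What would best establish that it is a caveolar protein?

Spend the session imaging clathrin as a third color with your protein and caveolin1. Clathrin coats often touch caveolae, so a protein on their rims could give your result. Scrambling removes that adjacency and cannot exclude it, nor can a uniform membrane control.

Use Atto647N for your protein and Alexa594 for caveolin1, depleted at 775 nm, plus Alexa488 for clathrin, depleted at 592 nm. Bring parallel samples of cavin1 as a positive reference and dynamin2 as a clathrin-associated one.

Score each caveola for above-background signal within about 75 nm of its center, and check clathrin rims too. Compare the positive fractions near and far from clathrin, starting 100–150 nm from its edge. Vary this unvalidated cutoff. Examine single spots as well as radial profiles averaged from about 100 caveolae.

Tell your committee it is caveolar only if it follows caveolae even away from clathrin and exceeds chance and dynamin2. Confirm with endogenous staining, and use correlative platinum replica electron microscopy if the answer stays unclear.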